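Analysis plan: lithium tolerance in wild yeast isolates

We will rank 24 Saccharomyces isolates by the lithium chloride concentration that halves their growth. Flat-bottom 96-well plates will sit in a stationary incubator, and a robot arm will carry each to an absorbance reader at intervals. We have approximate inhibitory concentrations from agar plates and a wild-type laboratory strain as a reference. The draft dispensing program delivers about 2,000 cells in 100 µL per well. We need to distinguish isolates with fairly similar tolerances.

The dispensing program must change first. Although 2,000 founders imply only about 2% counting error, they will settle and grow as separate colonies. Each reading would depend on which colonies lie under the beam, and that scatter could reorder similar isolates. We need a continuous layer of cells.

1. We will pilot log-phase inocula at final OD600 values of 0.003, 0.01 and 0.03, based on cuvette readings, with at least four 200 µL wells each. We will adopt the lowest that produces superimposable curves and uniform coverage. We expect about 0.01, but that guideline has limited support across instruments, so the pilot will use the real transport schedule.

2. We will prepare ten twofold dilutions, with final concentrations descending from twice the agar concentration, plus untreated controls. Each well will receive 100 µL of double-strength cells and 100 µL of double-strength salt in medium, mixed with three to six gentle strokes.

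3. Plates will be read every 30 minutes with shaking disabled, because simple agitation can clump yeast.

4. After about a day, we will examine the well floors, including treated wells that grew. Separate colonies will prompt a repeat with more cells, mounds with more volume or fewer reads, and hollow centers with gentler, more thorough mixing. Only then will we investigate evaporation or dispensing.

5. We will take all ODs at the time the untreated reference leaves exponential growth, usually 16–20 hours, and divide each by that isolate's untreated value. We will not fit growth rates, since strongly inhibited wells provide none that is usable.

6. We will fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where y is normalized OD, x is log10 concentration and H is the slope, and rank isolates by IC50.

A one-day assay may miss slight resistance. Any phenotype suspected of depending on oxygen will be checked in shaken flasks.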